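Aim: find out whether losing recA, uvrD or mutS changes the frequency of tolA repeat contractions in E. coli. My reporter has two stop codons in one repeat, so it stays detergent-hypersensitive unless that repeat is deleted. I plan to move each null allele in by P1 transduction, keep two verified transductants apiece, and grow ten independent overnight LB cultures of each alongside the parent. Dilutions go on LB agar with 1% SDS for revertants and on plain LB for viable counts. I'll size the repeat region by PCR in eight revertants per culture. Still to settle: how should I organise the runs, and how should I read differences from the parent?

Early contractions produce jackpots, so cultures are the replicates and medians are more useful than means. Losing mutS or uvrD raises point mutation, but reverting both stops is vanishingly rare, and any suppressors would retain a full-length PCR product and be excluded. For each culture, multiply the SDS-resistant frequency per viable cell by the fraction of sized colonies showing contraction.

Start cultures from small inocula, and split them across days with the parent and every transductant in each run. Compare log frequencies, allowing for day. A reproducible decrease in both transductants means the gene promotes contractions, an increase means it restrains them, and no shift means no effect at this resolution.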